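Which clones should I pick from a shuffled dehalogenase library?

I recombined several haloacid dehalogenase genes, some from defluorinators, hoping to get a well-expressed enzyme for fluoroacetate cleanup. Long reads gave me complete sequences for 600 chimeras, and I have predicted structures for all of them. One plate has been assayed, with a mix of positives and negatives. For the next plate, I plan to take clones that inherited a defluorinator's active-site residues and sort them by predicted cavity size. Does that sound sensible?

Let your first plate choose the second. Shuffling can separate an active site from other residues it needs for defluorination, particularly those at the C-terminus, leaving a clone that looks right but only removes chlorine. Sorting by cavity is unlikely to help, since even long simulations give overlapping halide-pocket dimensions for the two kinds of enzyme. Grouping with an active parent on a tree is also unreliable.

Pool your labeled chimeras with assayed natural homologs, checking negatives on chloroacetate so you know which are simply dead proteins. Build a structure-aware alignment of everything without clipping the tails. Delete columns that never vary, one-hot encode what remains, and fit a random forest with 1,000 trees. Rank by its full-length probability. A second model using just the last 41 aligned positions is only a cross-check.

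The approach is not well proven, least of all on shuffled libraries. Sibling clones will flatter a random split, so withhold related groups together and compare against nearest-neighbor labels. If both fail, pick for variety. Otherwise, load mostly diverse high scorers, add a few low ones, measure fluoride, and retrain.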